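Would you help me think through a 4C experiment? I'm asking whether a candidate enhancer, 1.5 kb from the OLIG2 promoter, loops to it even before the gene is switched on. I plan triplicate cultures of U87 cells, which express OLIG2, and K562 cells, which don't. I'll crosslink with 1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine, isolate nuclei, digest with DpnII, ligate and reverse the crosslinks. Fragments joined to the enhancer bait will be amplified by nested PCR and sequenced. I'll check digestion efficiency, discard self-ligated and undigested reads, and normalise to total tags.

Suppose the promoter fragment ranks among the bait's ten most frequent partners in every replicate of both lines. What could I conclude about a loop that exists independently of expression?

Let's draw the bait and promoter to scale. DpnII cuts roughly every 250 to 400 bp, so 1.5 kb puts them about four to six fragments apart. That is only seven or eight nucleosomes, keeping them within a few tens of nanometres whether or not any protein holds a loop.

Now we count the competitors. The ten nearest fragments, five on each side, extend roughly 1.5 to 2 kb in each direction. Background contact frequency falls steeply with distance, so as a rough estimate a fragment at 1.5 kb could be captured tens of times more often than one at 100 kb. A specific loop often adds only a few-fold over its local background. Each bait end can ligate just once, and its close neighbours are best placed to use it up. We therefore expect the promoter in or near the top ten with no loop at all.

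Do our safeguards help? Discarding self-ligated and undigested reads removes those particular products, but a properly cut promoter fragment that ligates because it is tethered nearby survives both filters. Normalising to total tags leaves the ranks unchanged. The separation is also the same in every culture of both lines, so agreement between U87 and K562 is just what proximity predicts. Fragment length and nested PCR bias could shuffle the ranks reproducibly, though we don't need them to explain the result.

We could conclude only that the two sequences are close, which the genome map already tells us. The result neither supports nor excludes an expression-independent loop. We would need promoter enrichment above a fitted distance-decay curve and comparable fragments on the opposite side of the bait, which DpnII 4C will struggle to resolve here. Micro-Capture-C offers a better chance, ideally with mutation of candidate anchor motifs that preserves spacing. To establish contact before activation, we would also need an induction time course, since K562 cells aren't a precursor state about to express OLIG2.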